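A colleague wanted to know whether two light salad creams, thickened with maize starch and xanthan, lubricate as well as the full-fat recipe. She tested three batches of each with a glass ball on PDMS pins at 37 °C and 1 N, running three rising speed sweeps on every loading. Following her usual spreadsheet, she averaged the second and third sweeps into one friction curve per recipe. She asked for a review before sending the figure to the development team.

Most people would start the same way, treating sweep 1 as running-in. However, rubbing and warmth alter salad cream, so each sweep measures a different state. Friction can fall proportionally further in starch- and gum-thickened recipes, and an initial full-fat advantage may be almost gone by sweep 2. Her figure could therefore flatter the light creams. Averaging all three sweeps would still dilute the gap.

The essential correction is to restore sweep 1 and average only sweeps with the same number. At each speed, she should calculate the mean and standard deviation across fresh loadings, using variation between batches to judge recipes. She should then draw three panels against log speed, one per sweep, each showing all recipes. The first represents nearly intact cream. The slowest speeds must stay, since recipes may separate most around the boundary friction peak.

Finally, she should calculate (μ₁ − μ₃)/μ₁ from each loading's first and third peak friction. If high initial friction returns whenever fresh cream goes onto the same cleaned pins, permanent wear cannot explain the drop. A drop confined to new pins would support discarding sweep 1.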